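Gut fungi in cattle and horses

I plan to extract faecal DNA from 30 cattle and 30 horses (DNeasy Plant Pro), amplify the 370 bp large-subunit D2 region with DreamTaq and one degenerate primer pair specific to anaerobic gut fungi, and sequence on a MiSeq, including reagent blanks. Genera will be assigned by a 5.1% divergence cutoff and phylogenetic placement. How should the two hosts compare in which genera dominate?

These hosts offer the fungi quite different habitats. In cattle, the main population lives in the rumen, where fresh plant material is retained for a long time. In horses, it lives in the caecum and colon, on fibre that has already passed through the stomach and small intestine. Together with the long evolutionary separation of the hosts, that should favour different genera.

One concern is that faeces sample the horse's fermentation site more directly than the cow's. Passage through the lower gut can shift the proportions of rumen fungi, but their resistant stages and DNA do reach the faeces. This limits what you can say about the rumen itself, without undermining a comparison of faecal communities.

Another is that primer mismatches and differences in rRNA copy number can distort read shares. A severalfold bias could swap two similarly abundant genera, but erasing the host contrast would take something close to the loss of a dominant lineage. That is unlikely with degenerate, group-specific primers on D2, which also varies little in length. Your phylogenetic placement should handle most cases where the 5.1% cutoff splits or merges genera awkwardly.

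I would expect a clear separation by host. Horses should often be dominated by Khoyollomyces, formerly the AL1 lineage, with some animals instead rich in Piromyces, Caecomyces, Orpinomyces or uncultured equine lineages. Cattle should generally carry a more even mixture drawn from Orpinomyces, Neocallimastix, Piromyces, Caecomyces and Cyllamyces, along with uncultured genera, and little Khoyollomyces. Several genera will be shared, so the contrast will lie mainly in relative abundance, and the exact ranking within cattle will vary with diet and herd. Your design should show that difference as planned.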